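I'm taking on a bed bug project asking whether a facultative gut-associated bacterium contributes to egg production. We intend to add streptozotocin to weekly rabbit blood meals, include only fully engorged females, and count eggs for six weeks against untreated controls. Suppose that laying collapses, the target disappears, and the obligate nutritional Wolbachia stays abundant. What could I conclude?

Refusal of medicated blood is the obvious objection, but counting only engorged females answers it. I'm less comfortable with reasoning by elimination when the host is missing from the list of things the chemical might hit. Showing that a vital symbiont survived excludes just one way of losing fertility. If the drug damaged the bugs' ovaries, I'd get the same result and wrongly award the target bacterium a reproductive role.

For bed bugs this is only a suspicion. In tsetse, however, 2.5–20 µg/ml brings ovarian atrophy and no larvae beyond cycle one, with obligate Wigglesworthia unchanged, so the fly itself is probably being poisoned. A steady 0.5 µg/ml spares fecundity while yielding young without Sodalis.

I could conclude only that treatment reduces laying. I'll titrate afresh for this insect, follow eggs over several meals, and dissect ovaries wherever laying stops. If a gentler dose gives cleared offspring, I'll compare egg production in their untreated descendants.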